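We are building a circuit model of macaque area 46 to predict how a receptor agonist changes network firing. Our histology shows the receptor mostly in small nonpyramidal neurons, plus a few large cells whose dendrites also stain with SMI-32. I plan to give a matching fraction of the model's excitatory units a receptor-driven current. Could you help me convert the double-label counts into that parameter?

First establish that the current belongs in excitatory units at all. SMI-32 also marks some large multipolar neurons that are probably interneurons, and they could account for your whole count. Misassigning them could reverse the predicted drug effect. Evidence about these cells is only qualitative, so no correction factor exists.

See whether obvious pyramidal neurons lack the receptor, then reconstruct the counted cells from confocal stacks. Accept only pyramidal somata with a dominant apical dendrite oriented toward the pia. Cells with several equivalent radiating dendrites are multipolar, and loose fragments stay unclassified.

Next, co-stain area 46 for the receptor and neurogranin, keeping the receptor protocol fixed and confirming that the large cells still show. GAD67 and parvalbumin can support interneuron identity, although absent somatic GAD67 is inconclusive.

If shape and neurogranin both indicate pyramidal expression, estimate your parameter as double-positive cells divided by all neurogranin-positive cells, since SMI-32 misses many pyramids. If both argue against it, omit the excitatory current. While results are pending or conflicting, run both models and avoid calling the cells even putatively pyramidal.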